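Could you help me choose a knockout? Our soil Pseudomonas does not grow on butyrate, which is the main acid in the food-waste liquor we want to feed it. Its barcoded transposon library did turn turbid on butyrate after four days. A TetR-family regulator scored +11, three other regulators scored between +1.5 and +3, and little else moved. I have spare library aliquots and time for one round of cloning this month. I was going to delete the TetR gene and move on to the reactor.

Calling the +11 mutant a good grower would confuse enrichment with performance. When the rest of the pool cannot divide, even feeble growth wins by a huge margin. Another repressor may still restrict part of the pathway, and mutants with single insertions cannot show what removing both would do.

Use your spare aliquots on butyrate, valerate, hexanoate, and glucose. Keep every regulator with butyrate fitness above 1 and a t-score above 4, and favor those that score strongly on a neighboring acid but not on glucose. Look beside each for catabolic genes with negative scores. You want a partner whose likely targets complement those of the TetR protein, such as acid activation and subsequent oxidation.

Then build three in-frame deletion strains this month: the TetR single, the partner single, and the double. Do not wait for the singles to work, because a necessary partner may do nothing alone.

Compare their lag, rate, and final density with the wild type in replicate on each acid, and measure acid depletion in your liquor. Evidence for such pairing is thin, so keep a single if it matches the double.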